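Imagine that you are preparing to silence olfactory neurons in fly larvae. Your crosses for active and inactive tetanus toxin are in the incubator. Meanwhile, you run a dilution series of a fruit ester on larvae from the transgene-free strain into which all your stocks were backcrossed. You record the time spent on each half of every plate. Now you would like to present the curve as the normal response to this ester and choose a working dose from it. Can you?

The larvae on those plates carry no transgenes, and that settles the matter. Yes, you can.

When would I hesitate? I would hesitate if you had built the curve with offspring from the inactive-toxin cross. Animals expressing that protein can respond less than normal ones, though more than silenced ones. Their curve might sit too low, and you might dismiss a perfectly good attractant. But those crosses are still in the incubator and contributed nothing to your data. You measured animals that express neither toxin, in the right genetic background.

So do the ordinary thing. For each plate, take the time on the ester side, subtract the time on the solvent side, and divide by the total. Average across plates at each concentration, add confidence intervals, and label the curve as the normal response of this strain. Pick a dose that gives clear attraction, remembering that the best one may be fairly low. You have nothing to correct or repeat, so take that dose forward into your silencing experiment.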